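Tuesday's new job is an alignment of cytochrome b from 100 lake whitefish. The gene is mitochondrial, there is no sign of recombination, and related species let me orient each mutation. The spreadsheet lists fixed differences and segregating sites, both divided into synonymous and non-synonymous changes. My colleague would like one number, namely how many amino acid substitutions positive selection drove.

I need a = kA − kS × R, with k the non-synonymous (A) and synonymous (S) divergence and R = PA/(PS + 1) from polymorphisms. The real decision is which polymorphisms. Taking 15–75% feels cautious, but linked sweeps fix slightly harmful alleles, and ignoring the commonest variants tends to pass those off as adaptive.

First I'll get R for low (under 15%), medium (15–75%) and high (over 75%, unfixed) derived frequencies. For WA and WS, I'll multiply each carrier count by its number of variants and average across the class, including empty counts.

My tests are D1 = R(low) − R(medium), D2 = WA(medium) − WA(high) and D3 = 2WA(high) − WA(medium) − WS(high) × R(all). Resampling fish gives intervals.

If D1 is convincingly positive and a positive medium-window estimate supports sweeps, I'll pool medium and high. If D1 is around zero with D2 negative and D3 positive, clonal interference calls for medium alone. Very negative D2 with D3 at or below zero means background selection, so I'd consider asymptotic extrapolation. Bottlenecks might mimic interference, so I'll ask about the lake's history and send both estimates.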